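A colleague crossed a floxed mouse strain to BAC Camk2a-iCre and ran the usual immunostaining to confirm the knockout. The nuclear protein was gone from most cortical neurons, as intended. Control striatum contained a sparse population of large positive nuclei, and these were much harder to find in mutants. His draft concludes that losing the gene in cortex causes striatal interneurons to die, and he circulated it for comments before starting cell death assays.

The draft treats a missing stain as a missing cell, on the assumption that Cre never acts in interneurons. However, this BAC line recombines in around 80% of the striatum's cholinergic interneurons. When an efficiently deleted gene is expressed mainly in those cells, 80–90% of positive nuclei can disappear without any neuron dying. The recombination is easily overlooked because these cells make up under 2% of striatal neurons and sit among abundant recombined spiny neurons.

He should do the following before revising.

1. Confirm the exact driver in the colony records, because independently made Camk2a lines can behave differently.
2. Stain controls for both the protein and choline acetyltransferase (ChAT). Record f, the proportion of protein-positive cells with ChAT, and also the proportion of ChAT cells with the protein.
3. Breed the driver to a Cre reporter and record r, the proportion of ChAT cells labeled. This captures past Cre activity, which adult CaMKIIα staining cannot do.
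4. Calculate the expected mutant-to-control ratio as 1 − f × r. If f is 1 and r is 0.8, a fifth of the nuclei remain. This assumes that other expressing cells escape and that existing protein has decayed.
5. Count positive nuclei per square millimeter in matched sections from mutants and Cre-negative littermates. His locus may recombine more or less readily than the reporter.
6. Count ChAT cells independently. Unchanged density points to deletion in living neurons, while lower density could mean either death or reduced ChAT expression.

The rough percentages have limited support, confined to rostral dorsal striatum in young mice, so his own counts should decide the matter. To claim that cortical loss affects the striatum, he would need a more selective deletion, such as viral Cre delivered to cortex.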